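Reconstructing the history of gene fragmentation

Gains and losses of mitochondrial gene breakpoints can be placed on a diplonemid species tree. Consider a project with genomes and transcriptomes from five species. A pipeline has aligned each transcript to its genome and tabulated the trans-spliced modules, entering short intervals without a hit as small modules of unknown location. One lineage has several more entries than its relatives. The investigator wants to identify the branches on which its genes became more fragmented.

Correct the table before reconstructing ancestral states. Dense A-to-I and C-to-U editing can hide module ends from an aligner, so a gain of editing may be scored as a gain of breakpoints. For every unlocated entry, prolong both adjoining alignments, ungapped, into the neighbouring DNA, tolerating only genome-to-cDNA changes from A to G and from C to T. Merge convincing fits into the existing modules and code unresolved intervals as unknown. Repeat this within each species, because a lineage can be both more edited and truly more fragmented. Then map the revised breakpoints onto the tree.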